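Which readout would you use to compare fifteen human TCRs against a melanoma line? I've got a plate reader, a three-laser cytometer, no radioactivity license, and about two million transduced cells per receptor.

I'd use CD137 upregulation by flow after an overnight coculture, with an interferon gamma ELISA on the same supernatants. Flow lets you gate on transduced cells, so differences in transduction don't masquerade as differences in potency, and the ELISA confirms function.

1. Rest the T cells overnight without IL-2, ideally at least ten days after activation so that background CD137 is low. Use the same donor for every receptor, and equalize the transduced percentage with mock cells.

2. Seed 25,000 melanoma cells per flat-bottom 96-well the day before. Confirm that they express the antigen and restricting HLA allele. If HLA is low, pretreat with interferon gamma for 48 hours and wash thoroughly.

3. Add 50,000, 25,000 or 12,500 transduced cells in triplicate. Include T cells alone, an antigen-negative or HLA-mismatched line, and anti-CD3, each at 25,000. That uses about half a million cells per receptor. Run an irrelevant TCR too, to reveal donor alloreactivity.

4. At 20 to 24 hours, freeze the supernatants and stain for viability, CD3, CD8, CD137 and your transduction marker (mouse TCR beta works if the constant regions are murine). Rank by the background-subtracted percentage of CD137-positive cells, and run the ELISA at two dilutions.

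5. Take the best four or five into a killing assay, then confirm them in a second donor.

For killing, luciferase-expressing targets are easiest if your reader does luminescence. Try effector-to-target ratios from 10:1 to 0.3:1 for 24 hours with 5,000 targets per well. Otherwise, count surviving dye-labeled targets by flow with counting beads, remembering to trypsinize the attached ones. I'd skip LDH, because dying T cells add to the signal.

If the best receptors all plateau and you know the peptide, titrate it from 1 µM to 1 pM on HLA-matched, antigen-negative cells and compare EC50 values, which usually separates them.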